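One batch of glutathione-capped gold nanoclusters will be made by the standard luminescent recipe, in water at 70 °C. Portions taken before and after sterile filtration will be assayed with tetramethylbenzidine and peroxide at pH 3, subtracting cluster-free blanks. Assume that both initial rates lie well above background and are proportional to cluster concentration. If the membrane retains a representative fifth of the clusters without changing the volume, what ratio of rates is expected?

Model answer. Peroxide can oxidize some dye unaided, but the blanks account for that. The use of an optical recipe to supply a catalyst also invites scrutiny, as a synthesis aimed at one property can leave another underdeveloped. Indeed, these clusters, grown near pH 2, have roughly a thirtieth of the activity of those brought to pH 10 with NaOH before heating.

That shortfall matters when the answer depends on absolute speed or on detecting a faint signal. Here both portions come from the same batch and both are comfortably measurable. Activity per cluster appears in the numerator and denominator alike, so it cancels, and a thirtyfold better catalyst would give the same ratio.

The standard preparation and acidic assay can be used unchanged. Dividing the corrected slope after filtration by the slope before it should give 0.80.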